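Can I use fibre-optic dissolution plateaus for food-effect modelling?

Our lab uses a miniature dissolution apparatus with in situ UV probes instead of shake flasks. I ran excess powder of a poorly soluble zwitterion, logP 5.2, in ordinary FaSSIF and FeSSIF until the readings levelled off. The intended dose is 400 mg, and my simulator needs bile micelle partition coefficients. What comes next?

Most people would fit those two plateaus directly, but that can overestimate fasted exposure and shrink the predicted food effect. Whatever the instrument, both media omit oleic acid, which can halve fasted solubility and push fed solubility either way with pH.

Run matched vessels with and without oleic acid/cholesterol: 0.53/0.027 mg/mL fasted (pH 6.5) and 6.5/0.72 mg/mL fed (pH 5, 6.5 and 7). Calibrate in each medium. Fit the standard and supplemented pairs separately, then simulate both. Evidence is sparse, so verify against fasted clinical exposure.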